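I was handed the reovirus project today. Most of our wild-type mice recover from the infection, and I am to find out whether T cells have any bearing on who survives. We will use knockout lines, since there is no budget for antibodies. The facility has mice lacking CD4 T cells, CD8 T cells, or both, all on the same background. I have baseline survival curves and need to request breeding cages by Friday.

My first instinct is to compare wild types with mice lacking both subsets. But T cells also injure tissue and restrain each other, so those mice could survive normally while either single deficiency kills. I will therefore run all four genotypes together, comparing each deficient line with wild type by log-rank test at 0.05/3. Evidence for this reversal comes from one immunodeficient model, and others differ, so I will check double against single deficiencies, with correction. Before dismissing T cells, I also need daily weights and tissue virus around week three.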